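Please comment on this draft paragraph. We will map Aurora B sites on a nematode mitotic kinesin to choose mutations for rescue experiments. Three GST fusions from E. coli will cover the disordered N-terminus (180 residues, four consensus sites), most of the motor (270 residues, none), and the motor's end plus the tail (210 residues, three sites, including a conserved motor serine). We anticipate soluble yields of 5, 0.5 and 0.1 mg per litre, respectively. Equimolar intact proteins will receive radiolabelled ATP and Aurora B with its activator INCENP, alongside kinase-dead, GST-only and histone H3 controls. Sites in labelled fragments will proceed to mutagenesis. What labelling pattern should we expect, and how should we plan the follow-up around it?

Counting consensus sites suggests that both end fragments will label and the middle will not. The fiftyfold spread in yield, however, suggests that these will be very different substrates. A kinesin motor is a single fold of roughly 330 to 350 residues, and your boundaries cut through it. The two poorly soluble fusions each carry an incomplete piece, so they may well be soluble aggregates or chaperone complexes.

Equimolar loading corrects the amount of intact protein, but not its accessibility. If only a tenth of the tail fusion is available, its three sites give less than a tenth of the signal from four exposed N-terminal sites, even with equally good sequences. Misfolding could instead expose a normally buried serine, but your rescue experiments would test that false lead. A false negative is worse, because your selection rule discards it permanently.

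Could contaminants mislead you too? Matching amounts takes fifty times more culture for the tail than for the N-terminus, with correspondingly more bacterial material. A micromolar chaperone turning over once a minute would consume 30 µM ATP in half an hour, enough to suppress labelling if ATP is low. Contaminating kinases are covered by your kinase-dead control, but H3 in a separate tube says nothing about inhibition or accessibility in this preparation.

I therefore expect strong N-terminal labelling, little or none in the middle, and weak or absent labelling of the motor end plus tail, even if it contains real sites. I am confident about the N-terminus and only moderately so about the tail, whose flexible portion could remain exposed. The main risk is concluding that regulation is exclusively N-terminal and never testing the conserved serine.

I would replace the split-motor constructs with one containing the complete motor and tail, mapping its sites by mass spectrometry. Then change your last sentence to read, “Mapped sites will proceed to mutagenesis, and the conserved motor serine will be tested in rescue experiments regardless of fragment labelling.”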